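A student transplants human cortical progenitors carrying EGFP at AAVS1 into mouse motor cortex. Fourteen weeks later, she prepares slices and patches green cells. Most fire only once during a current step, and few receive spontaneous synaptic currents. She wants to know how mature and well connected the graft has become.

**How did cells enter her dataset?**

They had to glow. Progenitors can silence EGFP while becoming neurons, even at AAVS1.

**Why could that mislead her?**

If silencing accompanies maturation, she missed mature neurons and underestimated firing and connectivity. Evidence for this bias is thin, so she must check.

**What should she do?**

She should identify neurons by human nuclear antigen and NeuN, then count how many show enough native EGFP to target. She should also patch dark cells, dye-fill them and confirm their human origin. Meanwhile, her conclusions cover only green cells.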